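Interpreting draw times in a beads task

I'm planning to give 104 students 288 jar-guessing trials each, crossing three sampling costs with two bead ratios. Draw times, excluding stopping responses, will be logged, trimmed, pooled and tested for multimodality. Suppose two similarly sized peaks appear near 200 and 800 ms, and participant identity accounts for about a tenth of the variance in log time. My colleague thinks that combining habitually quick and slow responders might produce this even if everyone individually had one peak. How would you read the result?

I'll start with what my colleague's explanation would require. Pooling quick and slow people can certainly produce two peaks, but it also predicts how much variance belongs to people. The peaks differ fourfold, or about 1.4 natural-log units. With equal weights, that separation contributes a variance of about 0.48. If each peak has a log standard deviation of roughly 0.3 to 0.5, total variance is about 0.57 to 0.73. Were each student confined to one peak, identity would explain roughly 65 to 85 percent of it. A tenth is far too little: it implies that personal typical times mostly lie within a factor of about 1.7 of the centre, between the peaks.

Am I comparing like with like, though? Students who draw more beads contribute more to the histogram, and their habits won't necessarily cancel. But provided the variance share comes from the same trimmed, logged draws, it carries the same weighting, so heavy samplers can't close that gap.

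I also wonder what else distinguishes fast draws from slow ones. Stopping responses are already excluded, but cost, ratio and position within a trial all vary within a person. Someone might tap through free beads and pause over expensive ones, or hesitate on the first draw. Those effects could be large, and would affect my explanation of the peaks, but they would still be changes within individuals.

So I would read the result as mainly a within-person mixture of fast and slow draws, with stable differences in speed much too small to create it. That needn't mean every student shows both peaks. I'd confirm it by subtracting each student's mean log time, expecting both peaks to survive, and then split by condition and draw position before labelling them as automatic sampling and deliberation.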